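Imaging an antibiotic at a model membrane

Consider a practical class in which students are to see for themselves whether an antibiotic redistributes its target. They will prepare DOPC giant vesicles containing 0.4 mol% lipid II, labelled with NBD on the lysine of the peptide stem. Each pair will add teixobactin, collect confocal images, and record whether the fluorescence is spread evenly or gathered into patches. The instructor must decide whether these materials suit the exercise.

The suitability of this probe depends on the ligand. With plectasin it gives a false negative: the peptide assembles, but the vesicles show no clusters. Work on plectasin therefore calls for NBD at the far end of the isoprenyl tail, with confirmation by a dye-free method. The same precautions apply before accepting a negative for an untested ligand.

This class, however, is using teixobactin. Its assembly has been established independently, and lysine-labelled lipid II reveals it. Indeed, teixobactin serves as the positive control when the probe is in doubt for other compounds. A custom-made tail probe would add expense without improving the exercise.

Have each pair divide its vesicles into two portions, add teixobactin to one, and leave the other untreated. Both should be imaged with the same microscope settings. Patches that appear in the treated portion and are absent from the untreated one can be read as antibiotic-induced clustering of lipid II. Run the class with the lysine-labelled material.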